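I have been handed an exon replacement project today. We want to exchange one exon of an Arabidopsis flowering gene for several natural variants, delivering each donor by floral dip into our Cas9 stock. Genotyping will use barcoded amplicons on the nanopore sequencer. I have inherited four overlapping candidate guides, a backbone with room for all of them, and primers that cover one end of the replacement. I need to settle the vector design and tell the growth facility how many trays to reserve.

What I need is plants with the whole replacement correct, so I will start with the assay. The inherited primers see one junction, and no depth of sequencing will make that amplicon report on the other end. I will order primers outside both homology arms and call a plant precise only when that product shows the correct full-length allele. Junction calls get a separate column.

Filling the backbone is tempting, since better cutting generally means more knock-ins. But if one guide is already efficient, more cassettes may cut no better and could cost me most of my precise events, whether I repeat a guide or mix them. The junction column could look fine throughout. Saturated Cas9 or crowding at the site might explain this, though neither is proven.

So I will rank the four guides individually, by indels in roughly twenty transformants each. That has to happen in our Cas9 stock, because rankings from all-in-one vectors may not carry over. The best guide goes into the first donor as one cassette.

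If that pilot returns a few percent precise plants, the design is settled. If it is nearer half a percent, I will try the second-best guide alone, plus either three copies of the best or all four together. The same U6 promoter should do for each cassette. I would also consider multiple cassettes if guide testing proved impossible. Any alternative gets dipped alongside the original.

For trays, I need about 3/p transformants for a 95% chance of at least one event, where p is the precise rate. That means 75 per variant at 4%, but 600 at 0.5%, so the booking must wait for the pilot.

This rule comes from few loci, and other groups' experience is mixed. I will check any expanded vector for gains in indels and precise yield, apply Fisher's exact test to the precise counts, and avoid reading much into a difference of two plants.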